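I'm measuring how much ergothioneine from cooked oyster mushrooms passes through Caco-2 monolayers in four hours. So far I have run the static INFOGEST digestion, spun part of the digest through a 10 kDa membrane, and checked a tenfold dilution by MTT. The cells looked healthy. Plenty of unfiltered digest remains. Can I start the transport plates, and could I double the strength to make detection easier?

Filtering at 10 kDa and checking MTT is customary, but it misses barrier damage. That filtrate can sharply lower transepithelial electrical resistance (TEER) at 1:10 in viable cells, exaggerating transport. Refilter at 3 kDa, which usually keeps monolayers tight at 1:10. Only some foods permit 1:5.

Other labs' findings are inconsistent, so test both strengths for four hours. Calculate 100 × (treated TEER after / before) / (medium-only TEER after / before). Accept a strength only if this and viability reach 80% of control, and dilute further if neither strength passes.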